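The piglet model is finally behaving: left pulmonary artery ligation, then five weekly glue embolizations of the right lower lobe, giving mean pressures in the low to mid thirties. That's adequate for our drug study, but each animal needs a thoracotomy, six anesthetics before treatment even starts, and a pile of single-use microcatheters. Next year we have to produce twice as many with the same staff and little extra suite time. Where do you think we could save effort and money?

I'd cut the number of visits first, since suite time is your tightest limit. Pilot giving the first embolization under the ligation anesthetic, followed by three weekly sessions treating slightly more territory each. That takes six anesthetics down to four. The risk is acute right heart failure, so keep the first dose small and stop injecting if systemic pressure, output or saturation falls. Your existing records should show whether the fifth session adds much.

Long silk could save more, since it lastingly plugs large arteries without thoracotomy, glue or microcatheters. In each of three weekly sessions (left, right, left), flush 15 to 30 sterile size 0 strands, 15 cm long, singly with saline through a long 6 Fr sheath, sparing the right cranial lobe. Stop as above, at complete occlusion, or when mean pulmonary pressure exceeds 40, 45 and 50 mmHg in successive sessions. Expect more severe disease, foreign body inflammation and some deaths. These amounts suit 25 to 30 kg pigs and may not transfer to yours.

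If you keep glue, try delivering it through an ordinary 4 or 5 Fr diagnostic catheter seated in the segmental branch. Flush with 5% dextrose, withdraw promptly after injection, and reserve microcatheters for awkward branches. Run animals back to back, with induction and recovery outside the suite.

The thoracotomy could also go if you occlude the left pulmonary artery with a vascular plug, oversized by 30 to 50%, during the first catheterization. Plugs are expensive, but may pay for themselves in surgical time and aftercare. Confirm complete occlusion, and keep ligation if your surgeon is already quick.

Start with batching and cheaper catheters now, then test the shorter schedule or silk in three or four piglets under an amended protocol. Keep the same total time before treatment, since remodeling needs those weeks, and compare resistance, right ventricular function and histology as well as pressure. Any that fall short can have a top-up session.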